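A hasty reader takes a vaccine protein's high melting temperature as a promise that it will last. Yet some three-subunit antigens that survive well in buffer lose all detectable antibody binding within days at body temperature in a carbomer-lecithin adjuvant, an immune-boosting additive. The cause is unknown.

Deep freezing invites similar confidence. During many months at −80°C, apolipoprotein F leaves the cholesterol-carrying LDL particles of plasma and turns up in a smaller form, so the LDL fraction understates its original load. These cases share a pattern: material that was sound when prepared is different when measured.

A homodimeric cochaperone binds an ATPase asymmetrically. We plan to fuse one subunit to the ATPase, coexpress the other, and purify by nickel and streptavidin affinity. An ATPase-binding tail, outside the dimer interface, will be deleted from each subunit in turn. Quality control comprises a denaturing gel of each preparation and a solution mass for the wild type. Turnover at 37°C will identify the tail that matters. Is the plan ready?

The plan assumes that what is captured persists into different conditions. Wherever parts remain free to separate, the starting form can give way to others. The wild-type mass offers the same false comfort as the antigen's survival in buffer, since it describes a different sample. The unfused subunit, like the apolipoprotein, may detach. When the fused copy carries the deletion, the escapees could form wild-type dimers and stimulate the ATPase, hiding the loss of the important tail.

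The plan needs another step. Partner contacts can hold a whole assembly together, so even deletions outside the dimer interface may dismantle it. This occurs in a GTPase system, where masking is probable, and needs testing here. Pool early, stoichiometric fractions from the second column and gel-filter cold. Analyse every mutant by size exclusion with multiangle light scattering in assay buffer at 37°C, looking for free dimer and assemblies near twice the expected mass. Call a tail dispensable only when its deletion leaves the complex both active and intact.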